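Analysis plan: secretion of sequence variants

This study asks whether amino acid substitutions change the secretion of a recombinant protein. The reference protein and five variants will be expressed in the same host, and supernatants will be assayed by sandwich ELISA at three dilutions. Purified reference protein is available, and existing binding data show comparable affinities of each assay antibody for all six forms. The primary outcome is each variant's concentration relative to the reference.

The conventional analysis reads every supernatant from the reference curve, which confounds secretion with detectability. Comparable affinities do not show that captured variants are detected equally, since capture may disturb a remote epitope. The error can reach severalfold while all three dilutions agree.

We will therefore give every variant its own calibrator, purified from the study host by the same process and quantified by A280. All six series will share a plate, diluted in mock supernatant, with four-parameter logistic fits examined for parallelism. Primary outcomes will come from these matched curves.

Because existing evidence cannot tell us which variants will be affected, we will report for each the factor r, its apparent concentration on the reference curve divided by its known concentration. Reference-based values may be converted as value/r only where r is stable across dilutions. Spike recovery will be assessed at five levels on three days.

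Variants that cannot be purified will be compared by stained-gel densitometry. Only differences that persist after these checks will be attributed to secretion.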